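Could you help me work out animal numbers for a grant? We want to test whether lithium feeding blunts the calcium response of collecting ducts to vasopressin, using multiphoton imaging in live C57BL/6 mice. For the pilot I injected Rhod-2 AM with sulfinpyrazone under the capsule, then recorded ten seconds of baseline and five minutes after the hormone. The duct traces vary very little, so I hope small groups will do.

Please do not calculate power from those traces, because their low variance may just describe background. Your injection route fills proximal tubules while leaving collecting ducts nearly dye-free, with or without sulfinpyrazone.

Run a fresh pilot using micropuncture. Infuse the dye slowly at several distal tubular or nearby interstitial sites, trying 100–200 µM first, and give it 30 minutes to de-esterify. Accept only undamaged, flowing ducts whose own cytoplasm is clearly brighter than in uninjected tissue, and finish with local ATP.

Also extend your baseline to five minutes. Properly loaded cells can fire roughly threefold peaks unprompted, and ten seconds could miss them, making the next one look hormonal. Check that the signal lasts the full ten minutes, as long recordings are unvalidated. Follow luminal diameter too, since lithium and vasopressin both alter urine flow, which can shift calcium.

For each mouse, calculate the after-minus-before change in mean background-subtracted F/F₀, with F₀ taken between peaks. Include vehicle on both diets. Base group sizes on the between-mouse standard deviation of those changes and the smallest blunting that would matter.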